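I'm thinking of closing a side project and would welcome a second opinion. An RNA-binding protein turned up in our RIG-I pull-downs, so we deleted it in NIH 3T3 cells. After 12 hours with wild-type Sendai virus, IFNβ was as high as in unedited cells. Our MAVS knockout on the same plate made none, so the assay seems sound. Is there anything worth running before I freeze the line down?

The standard check is a MAVS knockout, but it proves only that your assay detects the collapse of the pathway. Cells missing a partial or branch-specific contributor can still respond fully to wild-type Sendai. This is documented only for TRAF6 in mouse fibroblasts, so I can't give you odds, but I would do one more round.

The decisive experiment is to challenge both lines in parallel with your current virus and available C- or V-deficient Sendai, holding dose and timing constant. Give further wells Newcastle disease virus or transfected in vitro-transcribed double-stranded RNA.

From each condition, collect medium for IFNα, IFNβ and IL-6, and RNA for IκBα. The last two can reveal an NF-κB defect that interferon misses. Pair IRF3 dimer gels with a time course of non-α4 IFNα transcripts, including early points, to cover IRF7.

Should the knockout fall short, add the protein back and repeat that challenge. Keep the project if defects appear with several stimuli and are rescued. If everything matches, you can reasonably shelve it as dispensable, or redundant, in these cells.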